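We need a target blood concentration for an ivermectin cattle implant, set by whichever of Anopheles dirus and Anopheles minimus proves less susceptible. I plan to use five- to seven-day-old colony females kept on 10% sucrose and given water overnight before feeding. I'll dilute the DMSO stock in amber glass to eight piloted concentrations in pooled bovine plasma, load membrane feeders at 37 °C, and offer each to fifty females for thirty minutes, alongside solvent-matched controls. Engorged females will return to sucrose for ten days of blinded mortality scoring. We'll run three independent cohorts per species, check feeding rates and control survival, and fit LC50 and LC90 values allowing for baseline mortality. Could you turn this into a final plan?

Most of the usual threats are already covered. Amber glass limits light damage and loss to plastic, matched controls expose DMSO toxicity, and ten days allows for delayed deaths. Poor feeding on plasma is possible, but anophelines will often accept it, and your feeding counts would reveal a problem.

The harder step is turning a lethal concentration in plasma into a target for cattle blood. That requires the two meals to deliver a comparable dose to a comparably vulnerable mosquito. Red cells supply most of a blood meal's protein and nearly all its heme, so removing them changes digestion and the stress that accompanies it. Anophelines also expel fluid while feeding to concentrate those cells, to a degree that varies among species, so plasma may change how much drug each retains. I cannot confidently predict the size or direction of the shift, but it could move your LC90 and even reverse which species appears less susceptible. Healthy controls and tight curves across three cohorts would not reveal it.

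There is also a risk in the units. Ivermectin sits mainly in the plasma fraction, so whole-blood and plasma concentrations are not interchangeable, and implant performance will probably be monitored in plasma.

For the final plan, replace the plasma with fresh, pooled, defibrinated blood from cattle with no recent antiparasitic treatment, letting the first cohort confirm that your eight concentrations still bracket the response. Spin down an aliquot of each spiked meal and measure its plasma ivermectin so the target can be stated both ways. Keep the fifty females per concentration, thirty-minute feeds, solvent controls, blinded ten-day scoring and three cohorts per species. Fit the curves as proposed, and use the higher of the two LC90 values, reported with its confidence interval, as the level the implant must sustain.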